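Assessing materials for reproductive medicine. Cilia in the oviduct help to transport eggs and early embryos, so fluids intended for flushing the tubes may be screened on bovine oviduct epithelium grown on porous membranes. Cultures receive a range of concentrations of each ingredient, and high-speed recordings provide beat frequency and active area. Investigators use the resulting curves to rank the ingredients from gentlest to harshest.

The customary analysis trusts any frequency from a field with enough active area, which amounts to checking a pixel signal against itself. Both values can look healthy in mostly dead epithelium. Area may even fall at an intermediate concentration and rebound at a lethal one, giving a harsh ingredient a gentle ranking.

Let tissue health decide which cultures are fitted. Sample the lower chamber for lactate dehydrogenase before recording. Afterwards, wash the same cultures, read electrical resistance, perform a resazurin assay and fix a subset. Subtract the resazurin blank from treated and vehicle readings from the same animal and run, divide treated by vehicle, and multiply by 100.

Classify a culture as destroyed when this percentage is low and enzyme release, barrier failure or histology supports it. Low resistance alone can occur in tissue that recovers. Withhold destroyed cultures from both curves, however convincing their recordings, and list them as cytotoxic beside the ranking.

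The supporting evidence is narrow and comes from bronchial tissue. Begin with a 50% threshold, confirm it with pilot oviduct histology, and hold it fixed. Then see whether the ranking withstands thresholds of 30% and 70%, and no exclusions.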